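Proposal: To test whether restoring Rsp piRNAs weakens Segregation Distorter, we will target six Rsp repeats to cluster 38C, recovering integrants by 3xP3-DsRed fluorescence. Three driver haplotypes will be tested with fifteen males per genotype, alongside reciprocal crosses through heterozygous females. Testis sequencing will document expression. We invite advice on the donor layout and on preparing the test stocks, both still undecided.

Review: Unequal viability could mimic a change in drive, but your female crosses supply the correction for that. My concern is with what travels in beside the repeats. A highly active promoter is foreign to a heterochromatic cluster, and may alter the making or routing of its RNAs so that they are detectable yet ineffective. Should 3xP3 act this way, drive would stay strong while Rsp reads rose, and you would reject a correct hypothesis.

A retained marker can mask suppression of drive in just this fashion, although the evidence covers one construct and the mechanism remains a guess. Design for its removal by bracketing it with loxP sites. Once integration is validated, pass the chromosome through a Cre cross, select DsRed-negative flies, eliminate Cre, and use PCR to verify that only the marker was lost. Measure drive and small RNAs for parental, marked and excised chromosomes in one background. The excised allele decides the question.

Add an experiment that raises Rsp RNAs from the native array. If it agrees with an effect seen only after excision, the marker was probably masking that effect. Kipferl knockout may serve, but its effect on testis piRNAs is unsettled, so first demonstrate an increase by replicated sequencing of testes from the driver-bearing mutants you will assay.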